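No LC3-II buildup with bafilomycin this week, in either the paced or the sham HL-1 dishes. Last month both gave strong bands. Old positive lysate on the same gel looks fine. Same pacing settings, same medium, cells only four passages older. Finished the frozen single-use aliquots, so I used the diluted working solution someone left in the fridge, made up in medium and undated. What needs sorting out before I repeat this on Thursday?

The fridge bafilomycin is almost certainly the problem. It doesn't keep reliably once diluted in medium, and it's the one thing you changed that would affect both groups. Your old lysate clears the blot, and four passages are unlikely to abolish the response.

1. Get powder or a properly frozen DMSO stock today, borrowing if delivery is tight, and stop using the fridge tube.
2. Make a 100 µM stock in dry DMSO and freeze dated, single-use aliquots at −20 °C, protected from light. Dilute into warm medium just before use. A 1:1,000 dilution gives 100 nM.
3. Test it before Thursday on unpaced cells, comparing DMSO with last month's dose and duration (100 nM for 2 to 4 h is typical). Run the old positive lysate alongside. If there's no time to blot, LysoTracker staining should largely vanish after an hour of treatment.
4. Include a well with 50 µM chloroquine for the same period. If only chloroquine raises LC3-II, the new bafilomycin or its dilution is at fault. If neither does, check your lysis buffer and thaw an earlier passage.

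If the fresh stock works, go ahead with the same pacing settings. If you can't get any in time, chloroquine will serve, provided the cells still follow the pacing. Don't count this week's run as evidence about flux, since there was probably no block.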